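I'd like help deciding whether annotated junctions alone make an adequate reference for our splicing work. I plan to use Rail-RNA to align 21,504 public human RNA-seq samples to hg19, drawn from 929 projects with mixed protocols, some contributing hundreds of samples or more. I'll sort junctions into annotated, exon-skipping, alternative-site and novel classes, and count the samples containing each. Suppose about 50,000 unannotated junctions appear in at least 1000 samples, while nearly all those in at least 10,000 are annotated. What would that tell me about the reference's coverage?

Let's follow the RNA through the bench steps and ask what could give us the same junction a thousand times. Poly(A) selection favours mature transcripts, whereas ribosomal depletion also keeps processing intermediates. Heat and magnesium break RNA, and PCR duplicates fragments, but these steps mainly change which existing junctions we see. Reverse transcriptase can actually invent one by jumping between short repeats, and could do so reproducibly. Those jumps seldom land on proper splice motifs, though, so they are unlikely to supply most of 50,000 splice-aware calls, especially ones joining known exon boundaries.

Now suppose one big study's kit or tissue accounts for the recurrence. Our samples are not independent, and a project with over a thousand could clear the threshold alone. But we average only about 23 samples per project, and a study of several hundred cannot do it unaided. Even a very large one would have to detect tens of thousands of private junctions in much of its collection, while the other 928 projects largely missed them. That might explain a minority, but is unlikely to explain the bulk. We can size it cheaply by counting projects per junction and dropping the largest studies.

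So we would read the reference as nearly complete for junctions seen in about half of samples or more, yet missing tens of thousands that recur in at least roughly 5%. That does not make them all abundant or functional. Annotation alone is adequate for near-ubiquitous splicing, but for alternative or tissue-dependent splicing we should add the recurrent junctions.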